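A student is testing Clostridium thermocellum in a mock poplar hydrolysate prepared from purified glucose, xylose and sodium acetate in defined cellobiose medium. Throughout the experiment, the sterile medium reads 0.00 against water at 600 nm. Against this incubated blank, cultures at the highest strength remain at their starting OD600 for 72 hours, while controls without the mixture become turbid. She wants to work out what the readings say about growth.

Each reading sums turbidity and dissolved color, so blank-corrected OD change = turbidity gained − background absorbance lost through cell activity.

In real poplar hydrolysate, wild-type or tolerant C. thermocellum can make that last term large enough to cancel growth or give negative readings. A flat trace then requires the culture's own supernatant as a blank, or another biomass measure.

However, the loss cannot exceed the medium's absorbance, which here is zero. OD change therefore equals turbidity gained. She should keep her ordinary blank and report no detectable growth at that strength within 72 hours.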